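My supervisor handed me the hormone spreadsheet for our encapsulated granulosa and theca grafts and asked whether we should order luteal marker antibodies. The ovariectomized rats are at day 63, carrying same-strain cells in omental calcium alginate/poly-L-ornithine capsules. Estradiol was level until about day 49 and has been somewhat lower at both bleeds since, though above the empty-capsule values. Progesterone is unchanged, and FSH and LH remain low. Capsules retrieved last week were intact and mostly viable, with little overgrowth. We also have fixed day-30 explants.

The telling detail is that progesterone has not risen. If luteinization were driving this, I would expect it to climb. Estradiol falling alone, beginning between days 40 and 60 in coated calcium capsules, directs me first to the gel, which may be calcifying. Low gonadotropins and healthy explants offer little reassurance, since both can persist as estradiol output shrinks.

Two bleeds hardly establish a trend, however. Laboratories also have conflicting experience with calcium, without a known explanation, and uncoated beads placed subcutaneously can hold estradiol for roughly three months. I need to verify the pattern in our animals before buying antibodies.

First, I will continue weekly estradiol measurements to day 90, running the other three hormones on the same samples. These remaining weeks will be the most informative.

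Second, I will size the loss as R = (T90 − C90)/(T30 − C30). Here T is the grafted group's mean estradiol, C is the empty-capsule mean, and the numbers are days. The further R lies below one, the more output we have lost.

Third, I will examine the stored day-30 capsules and the late explants for deposits, confirming them with von Kossa. A viability stain does not answer that question.

Fourth, I will request a new cohort in which only the crosslinker differs, using calcium or strontium chloride. Strontium can prevent both visible mineral and the late fall, but the evidence is narrow. I will pick its concentration by checking capsule integrity, cell survival and secretion. Each gel needs its own empty controls, because strontium acts on bone, and I need ovary-intact rats for reference.

Finally, I will compare individual slopes after day 40. Decline and deposits restricted to calcium would point to the material, without separating mineralization from stiffness. Decline in both groups, or a progesterone rise, would justify investigating oxygen supply and cell loss, and ordering those antibodies.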